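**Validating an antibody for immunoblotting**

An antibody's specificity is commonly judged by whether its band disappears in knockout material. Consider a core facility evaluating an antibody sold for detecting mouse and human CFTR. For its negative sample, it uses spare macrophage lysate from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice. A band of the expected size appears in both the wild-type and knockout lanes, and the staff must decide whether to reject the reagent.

The band may be real CFTR. Macrophages from these animals express the nominally intestine-specific human transgene, making them unsuitable both as negative controls and as evidence that cells function normally without CFTR.

Repeat the blot with macrophages from null mice lacking the transgene. Qualify each sample by RT-PCR on DNase-treated RNA, assaying both human CFTR and the disrupted mouse region, since mouse primers alone give false reassurance. Include a positive control for each species and reactions without reverse transcriptase. A band that disappears in verified deficient cells supports specificity, whereas one that persists indicates off-target binding.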